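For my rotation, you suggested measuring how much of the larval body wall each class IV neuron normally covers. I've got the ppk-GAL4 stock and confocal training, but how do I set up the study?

I'd image live larvae with a membrane reporter and measure each neuron's territory as a fraction of its hemisegment. Start with the dorsal neuron, ddaC, which is easiest, then add v'ada and vdaB. Together they tile the wall almost completely.

1. Cross ppk-GAL4 to UAS-CD4-tdGFP, which labels fine tips well. UAS-mCD8-GFP also works, but is dimmer distally.
2. Collect eggs for two to four hours and raise them uncrowded at 25°C. Image at about 96 hours after laying, keeping the age fixed.
3. Rinse each larva and mount it straight in halocarbon oil or glycerol, under a coverslip with spacers. Press just enough to hold it still, because squashing inflates the area. Image promptly, before the dendrites bead.
4. Use a 20x objective, about 0.5 µm pixels and 1 to 2 µm z steps, tiling to include the neighbouring arbors. Stick to the same segments, such as A3 and A4, and roll the larva so that your neuron faces the objective.
5. In Fiji, make a maximum projection and draw a polygon through the outermost tips. Trace ambiguous border branches back to their cell body in the stack.
6. Define the hemisegment independently of the dendrites, using the midlines and the muscle attachments at the segment borders. You will need several views to get around it. Report both absolute area and fraction covered, and add dendrite length per area from SNT if you want to know how densely the territory is filled.
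7. Aim for 10 to 15 larvae per neuron type from three independent crosses, averaging within each larva, since the animal is your replicate.

Pilot five larvae first and outline them twice to check your consistency. If the borders are hard to see, add an epidermal junction marker in a second colour. If neighbours are hard to separate, use flip-out labelling of single cells. Fixed fillets are better for seeing the whole hemisegment at once, though pinning stretches them.

If brightly labelled arbors stop well short of their neighbours, compare a few larvae carrying ppk-CD4-tdGFP, which needs no GAL4, before calling that normal. A driver line may stunt the cells it labels, and more larvae with the same driver would only repeat the error.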